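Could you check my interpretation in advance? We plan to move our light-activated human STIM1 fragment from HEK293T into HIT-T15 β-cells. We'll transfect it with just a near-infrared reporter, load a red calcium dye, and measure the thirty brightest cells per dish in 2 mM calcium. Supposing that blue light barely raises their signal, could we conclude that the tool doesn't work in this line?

The usual fear is that imaging will trigger the actuator early, but your red and near-infrared excitation avoids that.

I'd look instead at judging a tool by the cells that make most of it, when it acts through something that the host provides. Raising one partner doesn't raise the other, so the extra may be useless or even obstructive, and the best dose can differ between hosts.

Your fragment needs the cells' own Orai channels, and your thirty cells probably have the most actuator per channel. They could look unresponsive while dimmer neighbours respond well, and you would discard a working tool.

In HIT-T15, calcium responses to the actuator alone tend to shrink as expression rises, although nearly every expressing HEK293T cell responds. Imbalance with Orai is the likely reason, but the mechanism is untested. Measure the whole brightness range, including barely positive cells and nonresponders. Calculate (F − F0)/F0 at about 100 seconds, where F0 is the unstimulated signal, and plot it against reporter brightness. Plot resting calcium too, since a raised baseline shrinks that ratio. If responses slope downward, express human Orai1 from the same transcript, which makes them largely independent of expression, and confirm that bright cells recover before judging the tool.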